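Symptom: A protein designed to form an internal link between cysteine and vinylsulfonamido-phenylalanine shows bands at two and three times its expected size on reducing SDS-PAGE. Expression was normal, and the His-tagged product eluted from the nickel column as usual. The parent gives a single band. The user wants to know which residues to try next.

Even well-placed staples of this type can give oligomers when the protein is His-tagged and nickel-purified. Retest the same residues first. Put a TAA stop ahead of the tag, because later cleavage may not undo the damage. Isolate the protein on an ion exchanger suited to it (for myoglobin, a cation exchanger at pH 6.0). Leave it overnight around pH 8.5, then repeat the gel alongside the original sample. Some dimer may persist. The mechanism is unknown and support beyond myoglobin is lacking, so let that gel guide you.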